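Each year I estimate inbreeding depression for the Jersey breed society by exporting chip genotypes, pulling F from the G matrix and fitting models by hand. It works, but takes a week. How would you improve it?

I'd turn it into one scripted pipeline, which should cut the week to about a day, and use runs of homozygosity (ROH) as the main measure. F from the G diagonal depends on the allele frequencies used, so it can shift as animals are added. It can also understate depression caused by rare recessives, because chance homozygosity at common markers adds noise.

1. Arrange a standard export, with a fixed assembly and a marker set shared across chips.

2. Script quality control in PLINK with --cow, keeping autosomes and requiring call rates of about 95%.

3. Call ROH without allele frequency or linkage pruning. For 50K data, start with at least 4 Mb and 30 to 50 markers, then divide total ROH length by the autosomal length covered. Prefer called genotypes, and validate the runs if you impute sparser chips.

4. Fit F as a covariate in an animal model, calling BLUPF90 or your current software from R. Keep herd-year-season, age or parity, and the additive genetic effect, plus permanent environment for repeated records.

5. Generate a Quarto report showing the effect per 1% inbreeding, confidence intervals and the animals lost at each filter.

Automate your existing method first and reproduce last year's result, then report both measures for a year so that the society doesn't mistake a method change for a trend. ROH may not do better in Jerseys, where harmful alleles can be common, so fit both together and check which carries the effect. If G does, continuity matters most, or your chips are too sparse for ROH, keep G and freeze its base allele frequencies.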